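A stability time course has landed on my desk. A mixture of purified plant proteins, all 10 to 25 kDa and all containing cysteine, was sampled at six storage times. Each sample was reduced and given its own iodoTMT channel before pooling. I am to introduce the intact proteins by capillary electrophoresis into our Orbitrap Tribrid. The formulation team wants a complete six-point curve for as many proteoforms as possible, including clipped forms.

Each curve needs every reporter, and electrophoresis does not change how reluctantly intact proteins release them at sequencing energies. Stepped HCD at 30/40/50% might complete just a quarter of my curves, even if those look right. I will therefore acquire two spectra per precursor, identifying with 25% CID and quantifying with 80% HCD. That should roughly double the usable curves despite fewer identifications. Still, I will budget only 0.6 × cysteine-containing identifications. That factor is unverified for this setup, so I will count six-channel proteoforms in a pilot and adjust it.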